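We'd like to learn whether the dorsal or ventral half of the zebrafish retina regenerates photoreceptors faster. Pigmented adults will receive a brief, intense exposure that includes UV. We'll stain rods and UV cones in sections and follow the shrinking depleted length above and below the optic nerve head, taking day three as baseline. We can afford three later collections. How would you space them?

Any schedule will inherit your definition of the two regions, and that currently rests on a structure assumed to mark the middle. When a dividing line is misplaced, events in the intervening tissue are attributed to the wrong region at every time point.

Because the zebrafish nerve is ventrally placed, your baseline rod lesion will lie above it even though most of that lesion belongs to the ventral half. As it fills in, you would record ventral repair as dorsal regeneration, while the "ventral" rod curve would have almost nothing to recover from. No spacing of collections could untangle that.

Days 7, 14 and 28 are a reasonable provisional spread, but settle the baseline first. Trace each section's entire arc and put the boundary at half its length. Locate rod and UV cone borders separately, since their lesions extend in different proportions from that point. UV cone borders are sharp, whereas rods need a fixed criterion, such as a rhodopsin drop of at least 50% from position-matched controls. Convert each extent to a percentage of the half-arc, and follow recovery against each half's own baseline, using the midpoint at every collection.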